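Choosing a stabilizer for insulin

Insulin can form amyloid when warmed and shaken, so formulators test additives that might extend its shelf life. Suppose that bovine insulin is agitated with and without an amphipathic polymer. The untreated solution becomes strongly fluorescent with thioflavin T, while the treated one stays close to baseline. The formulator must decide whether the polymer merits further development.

Before claiming protection, examine equally aged samples, and polymer alone, by negative-stain electron microscopy. Abundant fibrils in a dim sample mean the dye is under-reporting, whereas their absence supports suppression.

The warning comes from Aβ42. Its monomer can fibrillize heavily in non-ionic amphipol with little fluorescence, possibly because a polymer coat excludes dye. Yet oligomers transferred from detergent into that polymer remain fibril-free and look similarly dim. This evidence is narrow, and an insulin additive may truly work, but fluorescence alone cannot establish that.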